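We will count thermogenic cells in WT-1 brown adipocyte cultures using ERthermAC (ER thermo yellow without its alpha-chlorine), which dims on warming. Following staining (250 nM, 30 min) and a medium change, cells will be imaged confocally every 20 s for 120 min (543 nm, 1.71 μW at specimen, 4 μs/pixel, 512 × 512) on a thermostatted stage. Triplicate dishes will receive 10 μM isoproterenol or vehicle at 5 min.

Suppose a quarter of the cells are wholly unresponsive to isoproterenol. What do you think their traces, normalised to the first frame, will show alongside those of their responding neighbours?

Let's follow an unresponsive cell. It takes up dye, gets fresh medium, settles to stage temperature and is then swept by the laser every 20 s. Could that bleach it enough to mimic warming? Each frame takes about a second, so 360 frames deliver roughly 0.65 mJ. Assuming a field 200 µm across, we get about 1.6 J/cm², or roughly a thousand excitations per molecule. A reasonably stable fluorophore survives a hundred thousand or more, so we expect bleaching of around a percent or less.

Our cell also spends two hours in dye-free medium, and without the chlorine its dye cannot anchor covalently. However, a lipophilic dye can remain through partitioning into membranes, and there is no continuing wash described. Any leakage should give a gradual drift shared by vehicle cells. Meanwhile, heat from its neighbours disperses into the thermostatted medium too quickly to warm it measurably.

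We should therefore see the unresponsive quarter stay near 1, tracking the vehicle traces with at most modest drift. Their responding neighbours should dim distinctly after isoproterenol, with varying delays, so we can count responders as the cells that fall below the vehicle range.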